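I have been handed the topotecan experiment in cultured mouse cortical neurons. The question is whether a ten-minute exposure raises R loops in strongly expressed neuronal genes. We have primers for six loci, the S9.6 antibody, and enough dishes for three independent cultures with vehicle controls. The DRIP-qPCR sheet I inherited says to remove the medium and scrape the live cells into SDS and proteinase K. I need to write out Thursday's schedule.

Before any detergent touches these neurons, I must rinse off the topotecan with warm PBS and give them 15 minutes in drug-free medium at 37°C. Then I can add room-temperature lysis buffer and scrape. Vehicle dishes get the same interval.

Topotecan holds topoisomerase I on DNA that it has cut. After washout, the enzyme can close the cut, but SDS would denature it first and leave a permanent nick. Hybrids beside such nicks probably unwind during extraction, so following the sheet could turn a real increase into a flat result. Matched controls cannot fix that, because they have few trapped enzymes.

I will add a hybrid-containing spike-in before the pulldown, divide each locus's percent input by the spike-in's, and then take topotecan over vehicle. That only corrects for immunoprecipitation efficiency.

The interval comes from selected loci in human cancer lines, and the mechanism is inferred, so neurons need their own check. I will include dishes lysed immediately and see whether the rested ones show larger gains. My records will list both exposure and recovery times.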